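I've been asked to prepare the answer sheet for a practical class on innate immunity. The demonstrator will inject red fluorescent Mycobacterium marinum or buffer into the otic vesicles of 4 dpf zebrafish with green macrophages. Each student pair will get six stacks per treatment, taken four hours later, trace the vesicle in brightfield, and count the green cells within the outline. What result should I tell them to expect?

The outline has been chosen because it is easy to see, which doesn't guarantee that it encloses the event being measured. When moving cells pile up beyond a convenient landmark, a tally within it reports only the fraction that crossed. It can be close to zero while the response is in full swing.

Here the landmark is the wall of the ear. I couldn't deduce how readily macrophages cross it, but imaging shows that age matters: an interior count works at 3 dpf, whereas a day later they enter less readily and crowd the neighbouring tissue. So I expect green cells around the infected ears, possibly with few inside. Some may get in, and the evidence is too qualitative for me to promise a number. Students following the instructions could find little difference from buffer and write that macrophages ignore these bacteria.

For beginners, the simplest repair is to inject at 3 dpf and keep the tracing exercise. The sheet can then predict more macrophages inside infected ears than inside controls.

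If the timetable ties us to 4 dpf, the stacks must take in the surrounding tissue. Before the class, I'll plot macrophage density against distance from the wall for both treatments, and give everyone one band width, ending where the curves join. Students will enter vesicle and band counts in separate columns, add them, and subtract the buffer mean from the infected mean. The sheet will predict a positive difference in that combined count.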